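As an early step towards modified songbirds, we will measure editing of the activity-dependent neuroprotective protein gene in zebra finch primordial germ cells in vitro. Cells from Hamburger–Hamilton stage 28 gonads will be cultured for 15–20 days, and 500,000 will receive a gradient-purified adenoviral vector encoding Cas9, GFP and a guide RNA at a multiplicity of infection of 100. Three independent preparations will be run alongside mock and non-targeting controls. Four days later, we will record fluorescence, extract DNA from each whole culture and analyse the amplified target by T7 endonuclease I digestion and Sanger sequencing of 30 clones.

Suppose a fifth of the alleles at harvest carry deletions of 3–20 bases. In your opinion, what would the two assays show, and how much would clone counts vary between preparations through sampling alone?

Both assays should clearly detect editing. T7 endonuclease I should give a dominant uncut band and two smaller products, together making up as much as roughly a third of the signal. Sequencing should find about 6 deletion clones out of 30, with most preparations giving between 2 and 10. Mock and non-targeting controls should show no guide-dependent cleavage or deletions.

When amplicons with 20% edited alleles reanneal, the fraction pairing an edited strand with a wild-type strand is 2 × 0.2 × 0.8, or 32%. Pairings between different deletions add up to another 4%. Loops of 3–20 bases are good substrates, although incomplete digestion may lower the observed fraction. The two product sizes should sum to approximately the amplicon length.

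Each clone samples one allele, so counts are approximately binomial. The standard deviation is the square root of 30 × 0.2 × 0.8, about 2.2 clones or 7 percentage points. Counts such as 4, 6 and 9 would therefore be entirely compatible with identical editing in all three preparations. The chance of finding no deletion in one preparation is only about 0.1%.

Pooling all 90 clones should give about 18 deletions, estimating the edited fraction at 20% with a rough 95% margin of 8 percentage points. The design is adequate to demonstrate editing in culture and estimate its approximate frequency.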